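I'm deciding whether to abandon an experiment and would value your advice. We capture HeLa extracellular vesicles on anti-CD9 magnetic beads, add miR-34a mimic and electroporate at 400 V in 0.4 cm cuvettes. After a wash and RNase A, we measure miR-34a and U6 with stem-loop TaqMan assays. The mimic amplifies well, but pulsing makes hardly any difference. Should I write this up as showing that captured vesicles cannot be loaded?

That conclusion could mistake hidden loading for no loading. Your ratio is approximately (loaded + background)/background, and antibody beads hold enough mimic through RNase treatment to keep it close to one. Stronger digestion achieves little, while more washing removes vesicles. The change that matters most is occupying the bead surface before the mimic arrives.

1. Suspend the washed, vesicle-bearing beads in about half your final buffer volume. Add poly(A) carrier RNA to 25 µg/mL and allow 5 minutes at room temperature.
2. Without removing the carrier, add the rest of the buffer and bring the mimic to 10 ng/µL.
3. Extend your field range. You currently use 1 kV/cm, and 3 kV/cm is likely to load more. That takes 1,200 V in your cuvettes or 600 V in 0.2 cm ones. Rule out arcing with buffer, keep pulses short, and run both fields beside an unpulsed control.
4. Immediately place the samples in 5 mM EDTA for a 45-minute rest on ice.
5. Wash once on the magnet using 200 µg/mL RNase A in Tris-EDTA. Replace the solution and rotate for 20 minutes at room temperature.
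6. Optionally, freeze in that solution for three days at −20 °C to reduce background further. Expect to lose about half the U6, so try fresh and frozen halves first.
7. Within matching blocking and storage conditions, compute E_miR^ΔCt_miR / E_U6^ΔCt_U6. Here E is each assay's amplification factor, and ΔCt is unpulsed minus pulsed.

The recipe has been tested only narrowly. Keep an unblocked control to confirm that the baseline falls, and look for enrichment that increases with field. Add vesicle-free beads normalised to a spike-in, remembering that they bind more RNA than coated ones. Finally, use detergent plus nuclease to check that you are measuring enclosed mimic rather than aggregates.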